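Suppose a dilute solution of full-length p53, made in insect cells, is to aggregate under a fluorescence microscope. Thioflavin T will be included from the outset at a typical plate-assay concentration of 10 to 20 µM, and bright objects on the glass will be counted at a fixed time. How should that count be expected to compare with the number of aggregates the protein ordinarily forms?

Expect it to be too low. To see what can be done about that, consider that an aggregate must both form and be detected before it is counted.

Let N be the number of glass-bound aggregates formed without dye. Let g(c) be the factor by which dye concentration c changes that number, and d(c) the fraction detected at that concentration. The live count is then

L(c) = N × g(c) × d(c).

For this p53, detected aggregation falls at 10 or 20 µM. Dye binding might hinder growth and lower g, or background and quenching might lower d. A live count gives only their product, so repeating it cannot distinguish the two or recover N.

To isolate g, make d the same for every sample. First grow solvent-matched reactions with no dye, 1 µM and the high dose. Image those containing dye at the endpoint to obtain L. Then wash the glass-bound aggregates identically, restain them all at 1 µM, and image promptly. With a common fraction w retained through washing, the new count is

R(c) = N × g(c) × w × d(1).

Since g(0) is 1 by definition, dividing by the sample grown without dye gives

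R(c) / R(0) = g(c).

That reference must show clearly visible aggregates for the ratio to mean anything. A ratio below one points to real inhibition. A ratio near one, in a high-dose sample that initially looked weaker than the 1 µM sample, points to a detection artifact. A ratio near one in a sample that was clearly readable from the first makes its dose acceptable for that endpoint.

The general rule follows: keep the lowest dose that gives usable detection and matches the reference. Other proteins need this comparison to find their dose. For dilute, insect-derived full-length p53, 1 µM reveals individual aggregates without significantly changing formation, so make the live count at 1 µM.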